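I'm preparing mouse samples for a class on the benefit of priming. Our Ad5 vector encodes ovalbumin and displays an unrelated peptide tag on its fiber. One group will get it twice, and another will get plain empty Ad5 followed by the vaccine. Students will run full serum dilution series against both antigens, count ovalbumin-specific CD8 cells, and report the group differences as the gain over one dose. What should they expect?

Saturated ELISA wells often hide such differences, but full dilution series take care of that.

Look instead at the history of your one-dose animals, which will already be immune to the packaging. That immunity can alter the response to anything arriving in the same package, so a gap between groups can reflect a shifted control as well as useful memory.

For ovalbumin, expect a large gap that overstates the gain. Earlier Ad5 usually diminishes or abolishes mouse antibody and CD8 responses to encoded antigens. The tag may behave differently, because antibodies to fiber-displayed epitopes can be preserved or enhanced after vector exposure. If they are enhanced, that gap will understate the gain, and students could wrongly decide that priming works for only one antigen. Results vary from lab to lab, so verify both predictions before writing an answer key.

Since empty Ad5 isn't a neutral first injection, add mice given buffer and then vaccine, by the same route and on the same days, plus buffer-only mice for background. Have students calculate the gain as two doses minus buffer then vaccine, using mean logs. Then have them calculate empty vector then vaccine minus buffer then vaccine, with separate two-sided confidence intervals for ovalbumin antibodies, tag antibodies and CD8 cells.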